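A hasty reader concludes that if fewer cells cross a porous membrane, they must be poorer crawlers. Yet with heavy seeding and long incubation, more motile cells can cross less, probably because they stick together on top. A score meant for one property can rank groups by another.

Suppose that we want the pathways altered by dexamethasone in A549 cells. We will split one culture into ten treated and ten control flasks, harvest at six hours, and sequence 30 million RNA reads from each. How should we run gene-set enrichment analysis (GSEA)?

Genes will also be ranked on a composite score, which can reward an incidental trait. GSEA's signal-to-noise ratio corresponds to the cell tally, and read count to stickiness, although it pushes the score up. Sister flasks may vary so little that counting noise matters, giving abundant genes larger scores for equal fold changes. Shuffling sample labels erases those extremes from the null distribution, so ordinary sets look enriched.

Before choosing the permutation type, therefore, estimate dispersion, the variation beyond counting noise, with edgeR. Then draw boxplots of the scores in bins of 1,000 genes ordered by mean count. If they widen steadily, use preranked GSEA with the unweighted statistic and gene-set permutation, and cross-check with camera, which allows for correlated genes. If they stay level and dispersions mostly exceed 0.1, permute samples.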